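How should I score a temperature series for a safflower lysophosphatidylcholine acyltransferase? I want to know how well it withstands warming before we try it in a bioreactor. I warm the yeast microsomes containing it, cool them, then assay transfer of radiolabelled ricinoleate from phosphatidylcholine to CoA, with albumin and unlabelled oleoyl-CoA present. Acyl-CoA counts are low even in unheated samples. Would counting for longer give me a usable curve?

Score each sample as acyl-CoA plus free ricinoleic acid. Yeast thioesterases rapidly hydrolyse ricinoleoyl-CoA despite albumin and unlabelled oleoyl-CoA, so nearly all your signal ends up in the chloroform phase, where longer acyl-CoA counting cannot find it. Isolate that free acid by thin-layer chromatography, add its counts to those in the washed aqueous phase and protein, subtract equally warmed empty-vector controls, and divide by specific radioactivity. Also run tubes with the CoA scavenger dithionitrobenzoic acid in excess over thiols. Release should nearly stop, whereas phospholipase activity would continue.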